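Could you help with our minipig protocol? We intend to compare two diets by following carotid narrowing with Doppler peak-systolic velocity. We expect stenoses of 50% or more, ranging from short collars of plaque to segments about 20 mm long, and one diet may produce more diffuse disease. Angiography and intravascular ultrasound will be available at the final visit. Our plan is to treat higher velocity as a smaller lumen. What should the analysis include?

Include total lesion length. In human de novo carotid stenoses of at least 50%, longer lesions can show slightly higher velocities, despite their added resistance. Length itself may not be the cause, and results differ between labs. In minipigs this is a risk to check: if it applies, the diet producing longer plaques could appear to narrow the artery more than it does.

1. Record length at every scan, leaving your velocity readings unadjusted.
2. At the final visit, measure total length in diastole, in the angiographic view where it is longest, and check that duplex lengths agree.
3. Take minimal area from intravascular ultrasound. Assuming a circle from angiographic diameter can nearly halve it.
4. Regress log peak-systolic velocity on log area and log length.

Consider a locally fitted correction only if the length coefficient is clearly positive and grading improves in held-out animals. You may need 200–300 lesions, so a small experiment will probably leave this open. Base your final diet comparison on the directly measured areas, which need no length correction.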